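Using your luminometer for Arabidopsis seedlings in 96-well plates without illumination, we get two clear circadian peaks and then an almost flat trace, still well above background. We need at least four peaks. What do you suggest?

Try 3% sucrose in the well agar first, if it isn't there already. Seedlings run short of sugar in darkness, and their rhythms often flatten within two days.

If you already use sucrose, the reporter is the likeliest cause. CAB2:LUC damps rapidly in the dark, and CCA1 and LHY reporters also fade, whereas CCR2:LUC or GI:LUC give you a much better chance of four peaks. Check whether filled plates wait before recording, since extra light/dark cycles in the wells can increase damping even on sucrose. Also inspect individual wells, because seedlings drifting out of step can flatten an average, and subtract the baseline trend, which may uncover small later peaks. With a steady signal well above background, detector sensitivity and luciferin supply are unlikely to be limiting.

One plate should settle it. Entrain seedlings on their growth plates for six or seven days in 12 h light and 12 h dark, then compare your current medium with 3% sucrose, including a CCR2 or GI line if available. If your plates normally wait, include some seedlings of the same age moved in on that schedule. Transfer the rest late in the last light period. Use 200 µl of agar per well, add 15 µl of 5 mM luciferin and cover with pricked clear film. Load at that same dusk and read hourly near 22 °C for six days, since periods lengthen in darkness.

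If you must avoid sugar or keep a reporter that damps, hold the plate under constant red and blue light at about 20 to 30 µmol/m²/s between reads, ideally using a stacker, and allow two minutes of darkness before each measurement.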